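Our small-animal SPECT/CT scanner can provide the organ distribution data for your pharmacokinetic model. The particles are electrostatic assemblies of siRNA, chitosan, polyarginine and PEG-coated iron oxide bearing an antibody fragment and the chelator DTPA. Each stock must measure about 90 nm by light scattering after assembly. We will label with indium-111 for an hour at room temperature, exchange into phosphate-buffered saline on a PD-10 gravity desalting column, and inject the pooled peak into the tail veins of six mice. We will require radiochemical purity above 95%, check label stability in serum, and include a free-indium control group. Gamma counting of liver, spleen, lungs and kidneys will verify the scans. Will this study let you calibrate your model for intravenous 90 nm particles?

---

SPECT and gamma counting both record where indium-111 is. Using those counts to calibrate the model assumes that they are accurate, that the indium remains on the particles, and that the particles entering the vein are still about 90 nm across.

Attenuation and spillover between organs could distort the images, but counting excised tissues checks this adequately. Released indium binds transferrin and could mimic prolonged circulation, but the purity threshold, serum test and free-indium group should expose any important loss from the chelator.

Size, however, is measured only after assembly, before labelling and transfer into phosphate-buffered saline. These particles are held together by charge. Chitosan has a pKa near 6.5, so at pH 7.4 only about a tenth of its free amines remain protonated and it becomes poorly soluble. Physiological salt shortens the electrostatic screening length to under a nanometre, weakening both internal binding and repulsion between particles, while phosphate can bridge polyarginine chains. The assemblies could therefore aggregate or rearrange. PEG offers some protection, but it coats the iron oxide and may not shield the whole assembly.

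The planned checks would miss such a change. A PD-10 column separates small molecules from large ones, so intact particles, detached iron oxide and aggregates that pass through the bed all emerge together and count as radiochemically pure. Aggregates of several micrometres lodge in lung capillaries, and smaller ones are cleared faster by liver and spleen. Scans and tissue counts would agree, and the model would wrongly attribute that distribution to 90 nm particles.

The study as written cannot be relied on for this calibration. A size change is a substantial risk, though not a certainty. Before using any mice, take a batch through the whole procedure with nonradioactive indium and measure the pooled peak by light scattering after the usual delay to injection. Proceed if it remains a single population near 90 nm, and otherwise change to a low-salt isotonic vehicle that passes the same test.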